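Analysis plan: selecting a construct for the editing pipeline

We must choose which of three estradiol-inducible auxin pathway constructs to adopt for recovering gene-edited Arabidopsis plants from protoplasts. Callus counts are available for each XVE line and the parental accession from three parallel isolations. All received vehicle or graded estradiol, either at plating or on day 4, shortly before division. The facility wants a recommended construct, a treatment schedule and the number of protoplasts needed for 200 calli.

Constructs will be ranked by their gain over the identically treated parent at each dose and time, including vehicle. Ranking by fold induction could eliminate the best construct, because leaky expression may already deliver its benefit. We will model calli per protoplast with isolation as a block and adjust the contrasts for multiplicity. Induction days will remain separate, since day 4 may outperform plating. A schedule without estradiol is eligible to win, subject to confirmation by transcript measurement and an independent line. Required input will be 200 divided by the chosen condition's efficiency.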